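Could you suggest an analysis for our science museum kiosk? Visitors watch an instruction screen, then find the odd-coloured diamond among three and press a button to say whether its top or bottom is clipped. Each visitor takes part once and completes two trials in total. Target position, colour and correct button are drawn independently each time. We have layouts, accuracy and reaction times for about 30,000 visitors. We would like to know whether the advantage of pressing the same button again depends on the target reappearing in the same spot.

A search response can be influenced by several earlier responses, and the older ones may help at other positions even when the latest helps only at its own. Evidence for that delayed transfer is limited, but it is a reason to examine several lags whenever people work through long runs of trials.

Your visitors complete just two trials. The second has exactly one predecessor, so there are no older search responses whose influence you could miss. The ordinary previous-trial comparison is the right analysis.

1. Make one row per visitor, with second-trial reaction time as the outcome. Keep visitors who answered both trials correctly, and apply timing cutoffs chosen before you look at the effects.

2. Code response repetition as +0.5 for the same button and −0.5 for a switch, and treat colour likewise. Record whether the second target occupies the first target's spot, a former distractor's spot or, if your layout allows it, an empty one.

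3. Regress reaction time on response repetition, position category, their interaction and colour repetition. With one outcome per person, you need no participant random effects. Adding first-trial reaction time as a covariate will absorb some of the large differences in general speed.

4. Report the switch-minus-repeat benefit in each position category, with confidence intervals. Test the same-position benefit against the different-position benefit directly, because that contrast answers your question.

5. If you want to say that the benefit vanishes when the target moves, decide in advance how small counts as negligible, and check that the interval excludes anything larger. A nonsignificant result is not enough.

6. Among everyone who got the first trial right, fit a logistic regression of second-trial errors on the same predictors, to check whether faster responses came at the expense of accuracy.

Describe the result as the effect of one search trial on the next, since that is what your kiosk measures.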